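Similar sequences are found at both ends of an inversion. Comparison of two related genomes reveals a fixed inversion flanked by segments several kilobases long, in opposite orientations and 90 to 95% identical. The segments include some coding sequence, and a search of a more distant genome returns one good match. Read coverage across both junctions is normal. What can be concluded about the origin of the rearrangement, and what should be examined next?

The origin can't be settled yet, because three histories leave this pattern. Staggered breaks can duplicate sequence during repair, creating inverted copies at the same moment as the inversion. Existing inverted repeats can recombine and flip the interval between them. Or an inversion can break between older tandem copies, moving one to the far end and flipping it. The single match in the distant genome doesn't distinguish these, because the duplication could have arisen after that lineage split and still long before the inversion. That genome could also have lost a copy, or its assembly collapsed two. Normal coverage argues against collapse at your junctions but says nothing about mechanism.

The most useful next step is to examine both breakpoint sites in the closest relative with the ancestral arrangement. Use gene order in the distant genome to establish which arrangement that is, then make dot plots of about 20 to 50 kb around each end. Locate the sites by unique flanking sequence and retain all search hits, since the best hit alone hides duplicates.

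If the uninverted genome has copies at both ends, the repeats came first, and recombination between them is the likely cause. Two copies side by side at one end point to a split tandem pair. If it has one copy and a clean empty site at the other end, staggered breaks are plausible, especially if the duplication stops exactly at the junctions, though a tandem duplication since the two genomes split remains possible. Shared intergenic sequence and truncated gene fragments in the extra copy would support staggered breaks, whereas two intact genes hint at an older gene pair. Check that the coding sequence isn't from a transposon, and confirm the copy number with long reads where possible.

Then build a tree of all the copies. Grouping by copy across species indicates an older duplication. Grouping within the inverted species fits either a duplication in that lineage or gene conversion, which may show as patches of unusually high identity.

The 5 to 10% divergence dates the inversion only if the copies arose with it. Otherwise it gives an approximate maximum, and conversion can make either estimate too young. Bracket the age by scoring orientation in more relatives, and check whether the copies' age fits that interval.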